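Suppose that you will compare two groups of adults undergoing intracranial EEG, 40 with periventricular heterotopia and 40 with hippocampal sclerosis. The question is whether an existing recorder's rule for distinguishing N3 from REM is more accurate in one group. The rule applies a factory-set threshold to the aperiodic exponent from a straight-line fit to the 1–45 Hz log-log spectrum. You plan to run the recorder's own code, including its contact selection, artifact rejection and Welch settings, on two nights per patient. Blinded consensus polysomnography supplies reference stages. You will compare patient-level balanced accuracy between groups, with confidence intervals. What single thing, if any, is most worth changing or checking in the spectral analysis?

The strongest reason to change your analysis would be that a straight line from 1 to 45 Hz does not isolate the aperiodic exponent. Slow waves lift the low end in N3, intracranial spectra often have a knee, and interictal discharges add power that varies with sleep stage. These effects could differ between groups. If contacts in sclerotic hippocampus kept spiking through REM, for example, the fitted slope might stay on the N3 side of the threshold, lowering accuracy without any difference in underlying aperiodic activity.

That would undermine a claim about aperiodic physiology, but you are asking how often this recorder's rule gets the stage right. A misclassification caused by a knee or a spike is a real error of that rule and belongs in your result. Fitting a knee, removing peaks or narrowing the band would test a different classifier, for which the factory threshold might no longer make sense.

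The same reasoning covers electrode location. The groups will probably have different implantations, and exponents vary between structures, but the recorder's own contact selection and artifact rejection reproduce what these patients would encounter in use. Any difference will describe performance in the two populations as implanted.

The comparison could still mislead if the reference labels depended on the recorder's output, or if one group simply had more of the easier stage. Blinded consensus polysomnography addresses the first, and balanced accuracy addresses the second. Taking the patient as the unit also prevents thousands of correlated epochs from creating false precision, while your confidence intervals will show how large a difference remains compatible with the data.

I see no spectral issue that puts this comparison at material risk. Run the recorder's code unchanged, as you planned.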